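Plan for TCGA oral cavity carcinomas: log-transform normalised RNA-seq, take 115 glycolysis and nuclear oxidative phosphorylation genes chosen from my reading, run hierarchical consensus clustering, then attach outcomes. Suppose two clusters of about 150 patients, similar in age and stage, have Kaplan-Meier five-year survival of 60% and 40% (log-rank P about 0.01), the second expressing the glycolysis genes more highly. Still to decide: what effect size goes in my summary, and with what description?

The first question is whether finding the clusters and measuring survival in the same patients inflates the gap. It would if outcomes had helped choose the genes, the cluster number or the boundary. Here the list comes from pathway biology and outcomes are attached afterwards, so the clustering cannot seek out a lucky survival split. The glycolysis difference is partly built in by clustering, but the survival difference needs no discount on that account.

Age and stage are similar, so neither is a likely explanation for a gap this large. The comparison is observational, which makes "associated with" the right wording.

The absolute difference at five years is 20 percentage points. With roughly proportional hazards, the hazard ratio is ln(0.40)/ln(0.60), or about 1.8. A P value near 0.01 puts that estimate about 2.6 standard errors from no effect on the log scale, implying a rough 95% interval of 1.15 to 2.8. I will take the final ratio and interval from a Cox fit, and the interval for the absolute difference from the Kaplan-Meier standard errors.

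The summary will give the effect as observed: "In TCGA oral cavity carcinomas clustered without reference to outcome, the cluster with higher glycolysis gene expression was associated with five-year survival 20 percentage points lower (40% versus 60%; unadjusted hazard ratio roughly 1.8; log-rank P about 0.01), with about 150 patients per cluster and similar age and stage."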